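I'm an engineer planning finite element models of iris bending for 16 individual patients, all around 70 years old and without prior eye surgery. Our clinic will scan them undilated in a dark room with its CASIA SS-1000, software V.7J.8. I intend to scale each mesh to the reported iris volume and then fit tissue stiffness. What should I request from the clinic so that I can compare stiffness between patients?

Request iris volumes recomputed from hand-corrected outlines. The automatic ones leave off the root and frequently the pupil margin, even when the image is excellent, and run about 7-10% below expert tracing on average. The deficit differs greatly from eye to eye. Your fit would absorb those geometry errors as differences in stiffness, and enlarging every mesh equally would not remove them.

Ask the clinic to go through all 128 slices per eye in the editor, taking the iris to the ciliary body junction and the pupil's edge. They should also reset the angle recess to the apex, fix any drifting posterior iris or anterior lens line, and rerun both volumes. Having another reader look over the edits is a reasonable extra.

It could be that pigment hides the borders from the software, or just as plausibly that it draws them by another rule, and some of the gap might come from people tracing an indistinct root too fully. Describe your geometry as reader-traced, and scale the meshes only once the corrected volumes arrive.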